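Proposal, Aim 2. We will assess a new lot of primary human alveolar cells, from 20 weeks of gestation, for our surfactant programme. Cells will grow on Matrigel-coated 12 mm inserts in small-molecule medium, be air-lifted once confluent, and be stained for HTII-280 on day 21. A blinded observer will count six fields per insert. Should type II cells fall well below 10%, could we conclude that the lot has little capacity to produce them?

Review. The counting is sound, but the design tests a capacity to expand after moving the cells into conditions chosen for maturation. When those two processes have different requirements, a small final population may only mean that its growth period was cut short.

Confluence, at about day 3, marks the completion of a type I-like sheet. Type II cells mostly appear later, on top of it, perhaps because it offers a niche. The figure of roughly 10% belongs to submerged cultures at days 7–14, and continuous air exposure gives fewer. Your schedule thus favours a low count, and you could reject a perfectly good lot.

Please judge the lot under submersion, where type II cells accumulate better. Stain submerged inserts on days 3, 7, 14 and 21, and report HTII-280+ cells both as a percentage of nuclei and per area, so that loss of other cells cannot pass for expansion. A count that stays low throughout would be much better grounds for doubting the lot. For the programme itself, keep both chambers filled until the percentage levels off, probably near day 14, and then air-lift for 7–14 days to mature the junctions and surfactant production.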